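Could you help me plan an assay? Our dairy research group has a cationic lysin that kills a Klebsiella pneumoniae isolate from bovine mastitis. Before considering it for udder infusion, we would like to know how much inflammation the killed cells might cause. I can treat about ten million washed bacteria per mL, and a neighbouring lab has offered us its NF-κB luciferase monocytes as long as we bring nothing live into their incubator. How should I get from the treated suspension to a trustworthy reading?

Most people would spin the suspension and push it through a 0.22 µm syringe filter. That would satisfy your neighbours, but it could wipe out the signal and make your treatment look harmless. The suspected reason is that positively charged lysins stick endotoxin and other debris together in lumps that cannot cross the membrane. Support for this is limited and may not extend to Klebsiella, so build in your own check.

Let the enzyme do the sterilizing. Vary dose and time in endotoxin-free buffer until nothing grows, then make a batch under those conditions. Save part as whole lysate, since spinning could also cost you activity. Spin the rest and note the settings. I would try 6,000 × g for five minutes, although that is not validated. Keep most of the supernatant unfiltered, and filter just enough for a side-by-side test.

Next, neutralize leftover lysin in 100 µL from each of the three fractions and spread it on agar. You need empty plates after at least overnight growth at 37°C, and you can tell your neighbours that this detects roughly 10 CFU/mL. If anything grows, treat harder or start with fewer cells.

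Mix each fraction well, make several dilutions, and add 20 µL to triplicate wells holding about 50,000 monocytes in 180 µL. Allow 20 hours, with antibiotics your isolate is sensitive to, and read viability as well as luciferase so that toxicity cannot pass for low activation. Run vehicle, lysin only, known agonists and untreated culture filtrate. The culture filtrate may respond strongly even when filtering ruins your lysate. To look for masking, add sonicated cells with and without lysin, after plating those too.

Express the results as fold over vehicle. If the unfiltered value is well above 1 and in the linear range, filtration removed a share equal to (unfiltered − filtered)/(unfiltered − 1). Repeat that calculation for lysate against supernatant, and trust the less handled sample wherever you see a drop. Should persistent survivors leave you only filtrate, report it as a possible underestimate.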